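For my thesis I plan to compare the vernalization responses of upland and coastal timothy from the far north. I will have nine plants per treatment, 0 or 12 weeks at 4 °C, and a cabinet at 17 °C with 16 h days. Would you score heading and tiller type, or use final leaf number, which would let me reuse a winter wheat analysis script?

Best answer: With that script comes an assumption that an easily counted trait tracks the event you care about. Assumptions like this don't automatically survive a change of species. When they fail, the analysis still runs, but differences in the real event shrink or vanish in the output.

For you, that would mean two populations looking alike and insensitive to cold when one or both depend on it. Timothy can head a month earlier after chilling with little change in its final leaf number, and even plants that never flower can have low counts. The reason isn't settled.

Score heading and tiller type. Watch for about 100 days, noting each heading date and every plant that fails to head. Distinguish vegetative, elongating and generative tillers, and cut open uncertain tips, since unchilled northern plants often make jointed stems with no inflorescence inside. Call a population cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if it does neither. Attach the photoperiod to that label, as northern timothy can require cold at 16 h yet head without it at 20 h.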